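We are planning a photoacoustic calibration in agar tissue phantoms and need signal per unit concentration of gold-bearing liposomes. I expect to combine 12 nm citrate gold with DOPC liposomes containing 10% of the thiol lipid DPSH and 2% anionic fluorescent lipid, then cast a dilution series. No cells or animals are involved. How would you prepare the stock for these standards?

Give the liposomes a positive charge first, by replacing enough DOPC to make DOTAP 25% of the lipid mass. Your present membrane is negative and repels citrate gold regardless of its thiols, so you would be calibrating free particles. After 2 h of stirring, look for a Z-average roughly 15–45 nm larger, a narrow distribution without free gold, and a plasmon red shift. Any claim of covalent binding also needs a control without thiols. Temporary acidification avoids a permanently cationic product, but your phantoms do not require that, so go with DOTAP.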